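Never-dried layer-by-layer MoS2 coatings on polysulfone/sulfonated polysulfone supports can partly peel off in water and float away as a thin film. This happens whether the polycation is free poly(diallyldimethylammonium chloride) (PDDA) or PDDA-functionalized reduced graphene oxide (PrGO). Keeping the membrane wet is tempting, to avoid restacking the sheets and collapsing support pores, but trusting electrostatic attraction to hold the wet coating is unsafe.

Brief drying largely prevents visible peeling. Expect to lose about 20% of the undried permeability with PrGO and about 40% with PDDA. Prefer PrGO, which also swells less and gives a lower molecular weight cutoff, although it rejects cationic dye less well at high salt.

1. Soak the negatively charged support for 15 minutes in presonicated polycation (0.5 g/L, about pH 7), then rinse with water.
2. Soak it for 15 minutes in presonicated MoS2 (0.5 g/L, about pH 7), then rinse.
3. Repeat to nine bilayers. Delamination starts beyond about twelve.
4. Dry at 60 °C for 10 minutes as a starting condition. Stop short of fully dehydrating the support, a workable precaution against pore collapse.
5. Immerse the membrane and look for detached film.
6. Precompress at 60 psi and measure permeability at 40 psi alongside identically dried bare support, which also loses permeability. Measure rejection too, for example with 300 mg/L of 3350 Da polyethylene glycol, because high flux alone does not show that a coating is intact.

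During drying, MoS2 restacks and the film densifies with PDDA, whereas the PrGO film barely changes density. Why drying stops peeling is unknown. It may bring film and support into closer contact, or the heat may anchor the film by rearranging the polymer. Drying at 60 °C works either way, but unheated drying would fail if heat is what matters.

If your system differs or peeling persists, immerse matched undried and briefly dried coupons and look for detached film. If the dried ones peel too, revisit support charge and layer count.

This advice covers dip-assembled coatings on a lab-cast support in dead-end filtration. Other supports, polycations and drying conditions are untested, as are crossflow and backwashing, so there assume peeling is possible and watch for it. By default, build with PrGO and partially dry the finished membrane at 60 °C for 10 minutes before immersion.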